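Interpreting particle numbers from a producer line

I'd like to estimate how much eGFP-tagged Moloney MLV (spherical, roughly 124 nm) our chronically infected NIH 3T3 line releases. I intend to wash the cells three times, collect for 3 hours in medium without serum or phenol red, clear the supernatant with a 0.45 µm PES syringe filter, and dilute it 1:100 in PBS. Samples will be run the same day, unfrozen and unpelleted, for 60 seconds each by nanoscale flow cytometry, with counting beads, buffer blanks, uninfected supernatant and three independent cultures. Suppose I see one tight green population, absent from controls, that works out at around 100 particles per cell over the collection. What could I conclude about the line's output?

You could conclude that the line releases roughly 100 eGFP-positive virus particles per cell in 3 hours, or about 30 to 35 per cell per hour, averaged across the culture under your serum-free conditions. This is a count of physical particles, and the infectious titre would be a separate measurement.

The step where you might suspect a large loss is the filter. For that to happen, most of the virus would have to stick to the membrane or travel in clumps big enough to be trapped. The nominal pore size is more than three times the particle diameter, and PES binds little protein, which is why such filters are routine for harvesting retroviruses. Your sample is also fresh, fairly dilute, and never pelleted or frozen, so there is little to drive aggregation. A modest loss is possible, but it is unlikely to change the scale of your estimate.

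The rest of the design supports the reading. The three washes remove previously accumulated free virus, so the count mainly reflects release during the collection. A single tight green population is what you would expect of uniform, individual virions resolved from background, and its absence from buffer and uninfected supernatant rules out instrument noise and ordinary autofluorescent debris. The beads convert events to concentration, so you can report the rate as the mean and spread of your three cultures.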